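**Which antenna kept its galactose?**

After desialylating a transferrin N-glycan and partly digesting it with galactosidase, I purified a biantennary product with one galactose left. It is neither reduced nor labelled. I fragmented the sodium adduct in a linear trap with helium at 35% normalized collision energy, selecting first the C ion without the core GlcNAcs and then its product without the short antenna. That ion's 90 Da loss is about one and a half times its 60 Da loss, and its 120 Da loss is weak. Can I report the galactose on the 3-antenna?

**Best answer**

Your description actually favours the 6-antenna. For a 1→3 linkage, the 90 Da loss has to reach five times the 60 Da loss and five times the 120 Da loss. Merely being tallest is insufficient.

The explanation lies in your isolation order. The familiar 1→6 pattern for 60, 90 and 120 Da, about 5 : 3.5±1 : 1±0.5, applies when the core leaves last or the residue never had a branch. If your last step strips the 3-antenna from the branching mannose, expect about 4 : 6±1 : 1±0.5. That matches your ratio of 1.5. Do not subtract the familiar pattern, either, or you will credit around 30% of the cross-ring signal to an isomer that need not be there.

Select the intact sodium adduct again, drop the short antenna first, and make the C ion afterwards. If the 6-antenna is longer, 90/60 should fall to around 0.7. A value above the expected range but short of fivefold would suggest a mixture, although a normal value cannot rule out a small one.

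These are empirical figures with little testing behind the route comparison, so confirm them on your instrument with an authentic standard.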